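Sequencing an artificial bloodmeal is meant to establish the viral diversity that mosquitoes start with. Rare changes, probably from RNA oxidation in blood, can pass quality filters and be counted as variants, making that starting diversity look too high.

Daily imaging of young mouse cortex is meant to measure synapse turnover. However, the fluorescent spots marking nerve terminals can move, so that a spot which has merely relocated is scored as one loss and one gain.

Both methods turn routine discrepancies among many observations into events.

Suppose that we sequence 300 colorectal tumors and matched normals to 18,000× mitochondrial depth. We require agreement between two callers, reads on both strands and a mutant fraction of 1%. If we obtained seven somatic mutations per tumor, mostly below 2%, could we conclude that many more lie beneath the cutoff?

Here too, every surviving mismatch counts, so scarce errors across many positions could dominate. Miscalled bases correspond to damaged RNA and wandering spots, and extrapolating would magnify the overcount. Screening for oxidation alone won't help, because the known artifact at 1–5% appears as excess T>G, of undetermined origin. It can survive all these filters, so treat the pile-up as unresolved.

1. Build a reference set above 5% in tumor and below 1% in normal.
2. Compare its spectrum with bins at 1–2%, 2–3% and 3–5%, looking for rising T>G and fading strand bias.
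3. Keep 5% unless every added bin matches, and never extrapolate from abnormal bins.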